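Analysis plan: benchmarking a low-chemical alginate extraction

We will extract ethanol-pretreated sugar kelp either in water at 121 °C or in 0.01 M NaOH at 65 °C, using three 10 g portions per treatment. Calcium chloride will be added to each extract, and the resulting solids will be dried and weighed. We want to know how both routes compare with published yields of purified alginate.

A quick comparison of weights would equate crude solids with purified alginate, most likely flattering our routes. Dilute-alkali pellets measure about one twentieth mannuronic acid or less and contain more fucose. Hot-water pellets have little fucose, yet reach only about one quarter mannuronic acid at best. With both extracts, some alginate appears in a subsequent ethanol precipitate.

We will therefore wash half of each triplicate pellet and determine dry mass and ash on both halves. Fucose, mannuronic acid and guluronic acid will be measured in pellets, supernatants and the solids obtained with four volumes of ethanol. A known alginate, hydrolysed in parallel, will supply recovery corrections.

Washed weights will be accepted where the solid is nearly all calcium alginate and little remains in solution. Elsewhere, our provisional estimate will be the sum, over calcium and ethanol precipitates, of 100 × dry mass × corrected combined uronic acid fraction × 0.907 ÷ dry kelp mass.

Crude weights will be tabulated as "CaCl₂-precipitated solids" and excluded from the comparison with published yields.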